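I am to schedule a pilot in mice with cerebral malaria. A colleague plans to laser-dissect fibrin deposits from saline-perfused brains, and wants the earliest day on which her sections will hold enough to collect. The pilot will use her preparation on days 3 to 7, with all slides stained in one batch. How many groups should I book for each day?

Staining drift is the obvious worry in a time course, but the single batch deals with that.

What makes me pause is the flush, since any separation can shed the loosely held part of a target. A digested protein complex spun through a gradient can leave a heavily labelled fragment behind, so its main peak undercounts that region. Likewise, early brain coagula are mobile and short-lived, and perfusion probably clears them. To date clotting onset, I would need a readout without it.

But she is asking what remains after perfusion. Anything washed from my sections would be washed from hers, so the loss cannot mislead us. I'll book one perfused infected group per day, with matched uninfected controls, and give her the first day with enough collectable deposits.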